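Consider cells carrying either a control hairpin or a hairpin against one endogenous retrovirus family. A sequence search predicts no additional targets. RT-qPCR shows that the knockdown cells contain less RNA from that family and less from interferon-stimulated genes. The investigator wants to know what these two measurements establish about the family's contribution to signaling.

Write the stimulating retroviral RNA as T + O, target plus other families. Crediting T assumes that O stayed constant. However, this RNA activates interferon and NF-κB, which can drive retroviral promoters. Lowering T could therefore lower O without any sequence match.

That loop is unproven, so O needs measuring. Assay about five other expressed families, including distant ones, and compute 2^(−ΔΔCt) against reference genes and control cells. Treat each as spared only when its confidence interval excludes a meaningful decline. If O falls, attribute the phenotype to several families decreasing after one was targeted.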